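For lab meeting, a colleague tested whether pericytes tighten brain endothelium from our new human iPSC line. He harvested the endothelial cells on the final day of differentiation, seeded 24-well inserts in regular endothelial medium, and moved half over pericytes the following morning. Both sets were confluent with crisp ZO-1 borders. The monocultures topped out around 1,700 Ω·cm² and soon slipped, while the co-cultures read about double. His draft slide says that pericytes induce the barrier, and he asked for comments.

The claim is premature because he seeded without ROCK inhibitor. Even in freshly harvested cells, that omission can halve TEER while leaving the monolayer looking healthy, and pericytes can restore what was lost. He should reseed with 10 µM Y-27632, remove it after 24 hours, and then begin co-culture, running his original two conditions alongside to see how this line responds. If the treated monoculture catches up and pericytes add nothing further, the slide should say that they rescue plating stress. Induction requires a gain above that stronger control.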